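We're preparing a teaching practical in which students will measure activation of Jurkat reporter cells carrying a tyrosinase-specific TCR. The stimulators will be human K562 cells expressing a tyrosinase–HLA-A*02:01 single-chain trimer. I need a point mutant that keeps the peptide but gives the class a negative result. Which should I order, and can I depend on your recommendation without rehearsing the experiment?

Order V152E in the tyrosinase trimer, but do rehearse. You can already rely on two facts: the familiar K66A mutation leaves some T cells responsive, and V152E silences two unrelated specificities on CHO cells, including one that K66A misses. Neither guarantees silence with your receptor on K562 cells. The logic of the check also holds anywhere. At matched surface HLA-A2, wild type must switch the reporter on while the mutant reads like untransfected K562. Run that comparison before term, and hand out the mutant only if it passes.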